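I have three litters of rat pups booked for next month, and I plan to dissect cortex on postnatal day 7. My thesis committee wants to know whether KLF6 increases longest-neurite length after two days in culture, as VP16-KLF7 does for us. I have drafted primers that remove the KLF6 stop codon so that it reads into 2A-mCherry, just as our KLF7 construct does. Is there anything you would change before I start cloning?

Yes, redesign the primers to keep that stop codon. Success with VP16-KLF7 does not carry over reliably, and KLF6 joined to 2A-mCherry may retain only about a third of its effect, which is easily mistaken for none. Express plain wildtype KLF6 and supply EGFP on its own plasmid, at one part reporter to four parts KLF6. Match the backbone, ratio, and DNA amount in an EBFP control, then measure green neurons after checking that they overexpress KLF6. My estimate has narrow support, so add your original design as a third group if you want to check it.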